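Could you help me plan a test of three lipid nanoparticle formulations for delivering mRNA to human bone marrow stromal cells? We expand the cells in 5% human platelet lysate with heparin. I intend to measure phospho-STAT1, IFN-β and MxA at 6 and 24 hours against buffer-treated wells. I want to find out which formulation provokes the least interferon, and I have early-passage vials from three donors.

Establish first that your buffer wells are quiet. Platelet lysate can activate type I interferon signalling on its own, so an irritating formulation could look harmless against a raised background. This is known from limited work in glioblastoma cells, and your stromal cells need their own check. Halving the lysate is no safeguard, as signalling can continue at 2.5%.

1. Thaw as usual, then split each donor between lysate and heparin-free 10% fetal bovine serum (FBS). Try two or three passages.
2. Seed untreated cells equally in lysate, FBS, and FBS plus heparin, and sample at both timepoints.
3. Blot phospho-STAT1, total STAT1 and a loading control. Calculate IFN-β and MxA as 2^(−ΔΔCt), always against that donor's FBS buffer wells.
4. Require a low, stable FBS baseline and clear responses to interferon and transfected poly(I:C). Extend adaptation if the baseline remains high.
5. Bank the cells and test the particles in one FBS lot.

Keep the lysate if both media prove equally quiet and similarly responsive. If manufacturing requires it regardless, confirm your choice without it.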